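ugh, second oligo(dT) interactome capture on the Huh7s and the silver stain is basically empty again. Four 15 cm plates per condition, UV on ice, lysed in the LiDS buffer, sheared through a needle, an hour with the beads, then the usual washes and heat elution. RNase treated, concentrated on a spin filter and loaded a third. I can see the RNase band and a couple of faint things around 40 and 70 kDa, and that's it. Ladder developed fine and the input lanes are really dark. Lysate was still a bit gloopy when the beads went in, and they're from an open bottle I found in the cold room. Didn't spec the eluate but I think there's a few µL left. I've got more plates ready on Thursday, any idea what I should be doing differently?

My best bet is poor capture from that gloopy lysate, since DNA clumps the beads and stops them collecting properly. On Thursday, use about 10 mL of lysis buffer per four plates and shear until it drips freely, finishing with a 27G needle. The beads are the next suspect, so use fresh ones, about 1 to 2 mL of suspension per condition. Recapture from the same lysate twice more and pool the eluates.

Beforehand, test old and fresh beads on equal amounts of total RNA. Spec your leftover eluate too, though it's only informative if taken before RNase and filtration. Next time, save some at that stage and expect tens of micrograms of RNA overall. Little RNA means failed capture or degradation, while plenty points to crosslinking or downstream loss.

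For crosslinking, use 150 mJ/cm² at 254 nm with lids off and PBS drained, and include a no-UV control. Spin filters can swallow this little protein, so compare equal fractions before and after, and switch to TCA precipitation if it disappears.

Even good captures give little protein, so dark inputs don't tell you much. Run most of your remaining two thirds in one lane and blot the rest for HuR or PTBP1. If the signal is UV-dependent but still faint on Thursday, go up to eight to ten plates.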